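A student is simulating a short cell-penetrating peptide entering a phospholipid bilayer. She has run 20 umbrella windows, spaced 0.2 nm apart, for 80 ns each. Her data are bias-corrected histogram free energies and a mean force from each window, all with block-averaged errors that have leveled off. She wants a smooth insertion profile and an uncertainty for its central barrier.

Such data depart from a smooth model through kernel mismatch, numerical error and unmodeled correlations, as well as through finite sampling.

**1. If she learns a Gaussian process kernel, should her block errors serve as its noise?**

No, because they measure sampling alone. Given too little noise, the fit can shrink its length scale severalfold to chase residuals, distorting the profile. Longer runs reduce the block errors but leave the mismatch. She should infer one variance, σf², for all histogram values and another, σd², for all forces.

**2. How does she carry out the fit?**

She builds the joint covariance K of values and derivatives from k = w² exp[−(x−x′)²/(2ℓ²)], then sets C = K + blockdiag(σf²I, σd²I), with tiny jitter. She gives the logarithms of ℓ, w, σf and σd broad normal priors scaled to her spacing, energies and forces, permitting noise well above sampling error.

She marginalizes window offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns histogram values to windows and has zero rows for forces. Her target is the log priors plus the leave-one-out score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], where y holds the observations.

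She runs four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws, requiring R̂ below 1.01 and effective sample sizes above 200. Finally, she averages the predicted profiles. Their covariance is the mean conditional covariance plus the covariance of the conditional means.

**3. How far can she trust the barrier?**

Support for this noise treatment is narrow, so she should check for multiple modes or ℓ far below 0.2 nm, and compare well-sampled regions with weighted histogram analysis. Dropping windows and shortening runs should widen her error bars. Noise exceeding the block errors is expected. Her intervals may still be too tight, and with sparse windows a zero prior mean lowers barriers.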